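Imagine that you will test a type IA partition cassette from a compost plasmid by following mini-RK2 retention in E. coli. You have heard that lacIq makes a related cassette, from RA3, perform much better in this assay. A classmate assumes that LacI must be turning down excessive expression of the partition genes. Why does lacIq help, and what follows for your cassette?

What does lacIq actually change?

In DH5α, mini-RK2 carrying RA3 between lac operators is about as unstable as the empty vector. With lacIq on the backbone, roughly two thirds of cells keep it through 20 unselected generations, up from around one in ten. A functional cassette can therefore give a negative result.

Is the classmate's explanation the accepted one?

No. The likely explanation is that ParB spreads along the DNA and silences vector genes unless LacI, bound at the operators, blocks its path. This remains unproven, since the lacIq fragment might instead alter the backbone's spacing or transcription.

How should you test the compost cassette?

Other cassettes may or may not share this requirement, so first compare a plain clone with its rapidly lost empty vector at 0, 20 and 40 unselected generations. If the clone is clearly better retained, conclude that the cassette works. If it is not, withhold the verdict and retest it between symmetric lac operators on a lacIq backbone, without IPTG, beside the matching empty control.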